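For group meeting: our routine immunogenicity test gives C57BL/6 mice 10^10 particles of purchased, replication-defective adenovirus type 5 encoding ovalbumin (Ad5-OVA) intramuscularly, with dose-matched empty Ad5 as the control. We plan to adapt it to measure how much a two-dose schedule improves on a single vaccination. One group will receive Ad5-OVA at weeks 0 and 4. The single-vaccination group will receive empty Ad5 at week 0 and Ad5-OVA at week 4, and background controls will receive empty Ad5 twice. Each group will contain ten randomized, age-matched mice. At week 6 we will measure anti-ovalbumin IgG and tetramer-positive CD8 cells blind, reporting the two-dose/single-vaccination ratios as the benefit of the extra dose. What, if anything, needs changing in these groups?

If the second dose really helps, the two-dose mice should have more anti-ovalbumin IgG and more tetramer-positive cells at week 6. Could we get the same result if it added nothing? Age and scoring bias are covered by matching, randomization and blinding. Both vaccinated groups are also sampled two weeks after their last Ad5-OVA injection. The two-dose response has had longer to mature, but that is part of comparing schedules that finish on the same day.

That leaves the denominator, so let's follow the single-vaccination mice. At week 0 they get 10^10 particles of empty Ad5. It lacks ovalbumin, but it has the same capsid as the vaccine, so by week 4 we should expect neutralizing antibodies and T cells against the vector. Being replication-defective doesn't prevent that. Ad5-OVA has to enter cells and express its gene to supply ovalbumin, and this immunity would reduce both entry and the duration of expression. That usually weakens the response to the encoded antigen, though results differ between labs, and antibodies occasionally rise instead. In your routine test the empty vector causes no such trouble, because no vaccine follows it.

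Would the effect cancel, given that the two-dose mice also become immune to Ad5? No, because they received their first Ad5-OVA unhindered. A blunted booster is a real feature of that schedule, whereas a blunted first dose is a handicap we have imposed on the comparator. Even a useless booster could then give a large ratio, with a normal primary response divided by a suppressed one. The background controls couldn't reveal this, since they never encounter ovalbumin.

So I would change one injection. Give the single-vaccination group formulation buffer at week 0, then Ad5-OVA at week 4, and keep the other two groups as planned.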